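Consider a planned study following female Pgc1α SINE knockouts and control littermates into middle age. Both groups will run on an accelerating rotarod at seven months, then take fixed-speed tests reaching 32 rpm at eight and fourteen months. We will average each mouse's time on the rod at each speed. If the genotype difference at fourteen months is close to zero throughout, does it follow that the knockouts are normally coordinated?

Start with what produces each number. A mouse stays on until the task exceeds what it can manage or the clock runs out. Its time therefore describes performance on that task, given its past experience.

Next subtract the knockout mean from the control mean. It is tempting to think that equal practice cancels, leaving only coordination. That requires practice to add the same amount to both groups, and the task to remain sensitive to their difference. Identical schedules guarantee neither.

In this line, a zero difference does coexist with impairment. Experienced knockouts keep pace with equally experienced controls at every fixed speed beyond a year of age, yet perform worse on an unfamiliar, rapidly reversing rod. Whether novelty or difficulty makes that rod sensitive is unresolved, so the added measurement should have both properties.

Thus, at fourteen months, follow the familiar test with two trials at 10 rpm, reversing about every 15 seconds and ending at a fall or 5 minutes. Publish the fixed-speed null with the seven- and eight-month sessions spelled out, and reserve the word "normal" for mice that match controls under reversal as well.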